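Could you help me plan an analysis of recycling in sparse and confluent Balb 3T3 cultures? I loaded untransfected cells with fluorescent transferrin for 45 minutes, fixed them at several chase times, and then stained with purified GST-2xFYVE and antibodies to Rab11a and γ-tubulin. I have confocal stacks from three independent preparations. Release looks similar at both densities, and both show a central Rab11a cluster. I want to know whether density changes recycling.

You can analyse this as an ordinary pulse-chase. The 2xFYVE domain causes trouble when living cells express it, because it can sequester PI3P and disperse the Rab11a compartment while release remains normal. Yours was applied after fixation, when trafficking had already stopped, so it cannot have changed the route.

1. Outline whole cells, subtract background and sum the transferrin signal through each stack, using the same settings for both densities.
2. Divide the mean at each chase time by the time-zero mean for that density and preparation.
3. Fit the decay. If one exponential with a plateau describes it adequately, the half-time is ln(2)/k, where k is the fitted rate constant.
4. Use the time-zero stacks to compare initial loading and the fraction of transferrin overlapping Rab11a.
5. Report the paired differences with confidence intervals, treating each preparation as one replicate.

If those intervals exclude a change large enough to matter to you, conclude that density has little effect on transferrin recycling under these conditions. Your existing images are suitable for the figure.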